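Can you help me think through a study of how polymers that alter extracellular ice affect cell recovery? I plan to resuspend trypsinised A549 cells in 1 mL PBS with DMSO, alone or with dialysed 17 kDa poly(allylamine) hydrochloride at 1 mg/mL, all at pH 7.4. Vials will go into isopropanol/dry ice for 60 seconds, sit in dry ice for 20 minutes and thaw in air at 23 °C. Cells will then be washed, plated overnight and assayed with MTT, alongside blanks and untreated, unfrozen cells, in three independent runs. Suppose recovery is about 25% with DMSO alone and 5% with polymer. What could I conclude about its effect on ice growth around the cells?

Poly(allylamine) is heavily protonated at pH 7.4, so it will bind to negatively charged cell surfaces, and washing won't reliably remove it or undo the damage. Could that alone explain your result? Easily. Polycations of this kind disrupt membranes at roughly tens of micrograms per millilitre, and you would be using 1,000 µg/mL on suspended cells with no serum to bind it. Minutes of contact before freezing and during thawing could kill most of them.

A fall from 25% to 5% would therefore show that the polymer lowers recovery in this protocol, but you couldn't conclude anything about ice growth. Your unfrozen cells never meet the polymer, so they can't separate toxicity from freezing injury.

Add unfrozen cells in DMSO with and without polymer, matching the liquid contact time and washes. If the polymer cuts their signal about fivefold too, toxicity is enough to explain the loss. Measure ice growth directly with a splat assay or cryomicroscopy in the same solution, and repeat the freezing at a dose that unfrozen cells tolerate.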